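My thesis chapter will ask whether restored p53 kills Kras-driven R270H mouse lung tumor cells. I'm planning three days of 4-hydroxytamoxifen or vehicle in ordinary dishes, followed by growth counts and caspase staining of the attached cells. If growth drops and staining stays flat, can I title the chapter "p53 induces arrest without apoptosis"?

You would need to measure death in Matrigel as well. In these lines, p53 slows growth in dishes and in gel, but apoptosis at three days is seen only in gel. It isn't settled whether the matrix lets cells die or keeps dying ones from washing away.

Experience varies from lab to lab, so check your line. Score cleaved caspase-3 against vehicle in gels, washed dishes, and dishes with all detached cells added back. Keep both formats unless the dishes match the gels' rise, and choose your title after that comparison.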